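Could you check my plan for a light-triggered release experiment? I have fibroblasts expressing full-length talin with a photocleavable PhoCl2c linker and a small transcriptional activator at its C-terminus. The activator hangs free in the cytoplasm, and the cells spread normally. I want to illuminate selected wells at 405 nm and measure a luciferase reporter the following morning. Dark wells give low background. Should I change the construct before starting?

Keep your construct. PhoCl2c becomes a doubtful choice when it sits within a protein's force-bearing path and the experiment needs that connection gone in seconds to minutes. Tension cannot be trusted to hurry the fragments apart, so that job calls for the AsLOV2-Zdk2 pair.

Your linker only tethers a dangling cargo, which has all night to act. Gradual, partial release can serve that purpose. Permanent cleavage also helps you, because a reversible pair could recapture the activator once the light went off.

1. Try a range of 405 nm exposures, and choose the lowest that gives a clear reporter signal while preserving viability and spreading.
2. Keep matched wells dark to measure leakage.
3. Illuminate a noncleavable version identically to reveal effects of the light itself.
4. Confirm cleavage by immunoblot. Because denaturation separates fragments that might cling together in cells, also stain for the activator in the nucleus.
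5. Read luciferase the next morning as planned, normalize to viable cell number, and compare it with both controls.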